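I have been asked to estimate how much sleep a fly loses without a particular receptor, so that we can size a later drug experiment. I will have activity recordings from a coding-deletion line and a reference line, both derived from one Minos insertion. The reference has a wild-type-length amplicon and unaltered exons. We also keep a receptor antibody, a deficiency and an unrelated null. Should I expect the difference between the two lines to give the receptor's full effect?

I can expect that only if the reference makes working receptor. Minos can excise completely, leave the coding sequence intact, and still yield a line with no detectable protein. Nobody has established how often. With such a reference, I could calculate almost no sleep loss for an important receptor and size the drug experiment wrongly.

I will validate the antibody on the null, then stain reference homozygotes beside null and wild-type flies. Persistently weak signal means complementation crosses to the deficiency and the unrelated null, plus a replacement reference. I will calculate the effect only against a verified line.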